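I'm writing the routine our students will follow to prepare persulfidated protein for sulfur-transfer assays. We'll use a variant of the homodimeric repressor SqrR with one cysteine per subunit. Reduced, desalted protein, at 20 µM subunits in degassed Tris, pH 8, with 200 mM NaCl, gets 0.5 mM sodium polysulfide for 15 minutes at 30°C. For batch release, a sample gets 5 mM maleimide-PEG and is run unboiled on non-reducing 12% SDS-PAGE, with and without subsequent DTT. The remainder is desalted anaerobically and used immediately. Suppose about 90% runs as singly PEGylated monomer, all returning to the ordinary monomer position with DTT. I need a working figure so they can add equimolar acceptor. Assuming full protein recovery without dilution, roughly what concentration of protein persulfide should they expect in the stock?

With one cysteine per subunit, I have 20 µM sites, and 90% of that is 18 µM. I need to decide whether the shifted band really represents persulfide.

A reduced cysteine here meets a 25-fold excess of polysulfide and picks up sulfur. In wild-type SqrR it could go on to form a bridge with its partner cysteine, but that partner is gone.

The cysteine on another subunit could take its place, however. If the two ended up joined through extra sulfur, neither would be a free persulfide. I would ordinarily expect to see that product as a dimer band, but I have to follow it through the next step, where it sits in 5 mM maleimide-PEG with leftover polysulfide. I cannot predict on paper whether it stays intact.

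The answer is an empirical one. Dimers made by polysulfide in related repressor variants can split during labeling, even completely, and appear as singly PEGylated monomers whose label comes off with DTT. How they split is unsettled, and I do not know that this variant forms them. Still, a stock with 18 µM persulfide and one with almost none could both give exactly the gel described, so I cannot hand the students a number from it.

I would make batch release depend on a third lane containing desalted stock with no maleimide-PEG, no DTT and no boiling. If that lane is essentially monomeric and the labeled lanes look as supposed, they can use about 18 nmol of acceptor per milliliter. If it shows substantial dimer, those subunits cannot be counted as free persulfide, and they should hold the batch back from the transfer assays.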